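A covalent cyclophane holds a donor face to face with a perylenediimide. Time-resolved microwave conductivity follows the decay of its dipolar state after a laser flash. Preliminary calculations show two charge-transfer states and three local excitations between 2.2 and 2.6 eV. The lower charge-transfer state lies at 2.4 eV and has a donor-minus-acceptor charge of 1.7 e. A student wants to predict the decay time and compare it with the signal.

**1. Most people would first couple the ground and charge-transfer states as an isolated pair. Why can that fail?**

The two-state fragment charge difference expression is

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²],

where Δq is the donor-minus-acceptor charge matrix. Mixing with nearby excitations corrupts Δq₁₂, and the gap ΔE enlarges the damage. With a denominator of 1.7, an unwanted 0.06 e would give about 85 meV. Recombination couplings can end up 30 to 100 times too strong, although separation couplings rise or fall only about threefold at most. A charge of 1.7 e offers no assurance, since equally pure states can behave very differently.

**2. What should the student do instead?**

The student should treat all the states together, above all including the ground state.

1. Calculate the excitations with an optimally tuned range-separated functional.
2. Construct Δq across the ground state and every low-lying local and charge-transfer state, bright ones included.
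3. Diagonalize it, assigning eigenvalues near 0 to a neutral block and those near ±2 to charge-transfer blocks.
4. Carry the adiabatic Hamiltonian into this basis, rediagonalize each block, and read the couplings between blocks.
5. Bring in higher states until the couplings converge, especially those for recombination.
6. Find driving forces at relaxed geometries with state-specific solvation, since linear response can leave charge-transfer energies too high.
7. Combine Marcus–Levich–Jortner rates for all channels with internal conversion in a kinetic model.

**3. How far should the prediction be trusted?**

Laboratories have reached differing results, so the overestimate may not occur in this cyclophane and cannot serve as a correction factor. The student should calculate both versions and compare their decay times with the microwave signal. Agreement is only indirect support, because inverted-region rates depend steeply on driving force and reorganization energy. The rate model also requires weak coupling and localized states, which deserves checking in such a tight stack.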